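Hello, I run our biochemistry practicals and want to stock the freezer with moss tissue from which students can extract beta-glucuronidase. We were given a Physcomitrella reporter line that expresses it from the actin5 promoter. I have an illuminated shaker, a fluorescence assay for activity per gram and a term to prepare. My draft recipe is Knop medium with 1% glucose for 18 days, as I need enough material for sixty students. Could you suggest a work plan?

The most useful change is to cross the glucose off your recipe. With this promoter in light-grown moss, it can cost you around nine-tenths of the protein per gram in a couple of weeks while adding little or no tissue. Swapping to 1% sucrose will not help, as product can look fine after a week and then vanish. Nobody yet knows why.

Make up sugar-free Knop with microelements and 1 g/L MES, adjusted to pH 5.5. Seed it at roughly 100 mg dry weight per litre and keep it on your lit shaker.

Leave one set of flasks untreated and give others 10 µM 1-naphthaleneacetic acid, an auxin that may lift enzyme content severalfold. Anything from 2 to 10 µM should behave similarly, and there is no reason to go to 50 µM. Include an early addition, on day 3, and a later one, on day 7. You will see more caulonema with auxin, as you would with sugar, but the two push production in opposite directions, so trust the assay over the microscope.

Keep at least three flasks per treatment. Measure biomass, nitrate and tissue activity every few days, right through day 18. Multiply activity per gram of fresh weight by the fresh weight collected, and choose the treatment with the most total units. Auxin may leave you less tissue, but units determine how many students you can supply.

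Freeze the class stock when yield peaks. Untreated flasks may still be improving in the third week. If nitrate runs out or the medium browns, assay promptly, and do not count on a nitrate top-up to save the batch.

The sugar finding is narrow, covering one line and one protein at 1% sugar. If you want to confirm it for your enzyme, or try a smaller dose, carry those flasks and sugar-free partners all the way to harvest.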